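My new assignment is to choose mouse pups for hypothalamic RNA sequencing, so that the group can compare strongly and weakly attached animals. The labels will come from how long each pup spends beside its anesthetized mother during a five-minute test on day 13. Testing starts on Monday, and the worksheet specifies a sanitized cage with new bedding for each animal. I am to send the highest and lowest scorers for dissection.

These scores arise when a pup leaves its starting place, crosses the floor and settles by its mother. A pup that freezes scores zero however attached it is. With only new bedding underfoot, most may do that, since her smell alone may not overcome the unfamiliar setting. We could end up sequencing frightened pups under the label of weak attachment.

I therefore need to amend the worksheet before Monday. Every trial should use 30 cc of that litter's soiled home bedding stirred through 100 cc of clean corncob and laid evenly in a clean, dry cage. I'll bag enough for all the siblings in advance, so the last pup gets the same floor as the first. Because the proportions are not well established, I'll try them on spare untreated litters and check that most pups reach the mother.

For selection, I'll sum time in zones along her belly and back, compare pups within litters, and score immobility separately. A pup that never moved will not be labeled weakly attached.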